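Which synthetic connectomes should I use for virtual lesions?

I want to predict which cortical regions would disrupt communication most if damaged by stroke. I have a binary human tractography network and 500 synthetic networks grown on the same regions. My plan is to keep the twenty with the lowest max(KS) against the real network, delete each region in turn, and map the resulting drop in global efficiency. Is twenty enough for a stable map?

Best answer: Check hub locations first, because your map depends on them. At matched lengths, misplacing short edges raises max(KS) more than misplacing long ones, yet the long ones do more to move hubs. Your twenty winners could therefore implicate the wrong regions.

For each candidate, divide shared edges by real edges separately below 30 mm, at 30–90 mm and above 90 mm. Then rank-correlate regional degrees with the real ones. If long-edge recovery and degree agreement are poor, lesion the empirical network instead. Keeping more candidates won't fix that.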